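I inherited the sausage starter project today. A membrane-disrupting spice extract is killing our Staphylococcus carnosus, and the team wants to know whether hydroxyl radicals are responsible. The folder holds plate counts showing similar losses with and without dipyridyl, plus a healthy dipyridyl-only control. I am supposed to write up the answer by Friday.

What tells me that radicals actually fell? Nothing here does. Dipyridyl can be innocuous alone yet worsen radical signal, DNA damage and killing during membrane stress. That varies between reports, so I must check our extract.

I'll cross extract and solvent with 0, 250 and 500 µM dipyridyl in biological triplicate, pairing counts with hydroxyphenyl fluorescein cytometry and unstained controls. Failed rescue argues against a requirement for radicals only if the co-treated signal drops to baseline. I'll also compare killing and fluorescence in air and anaerobically, without chelator. Until then, my answer is "unresolved."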